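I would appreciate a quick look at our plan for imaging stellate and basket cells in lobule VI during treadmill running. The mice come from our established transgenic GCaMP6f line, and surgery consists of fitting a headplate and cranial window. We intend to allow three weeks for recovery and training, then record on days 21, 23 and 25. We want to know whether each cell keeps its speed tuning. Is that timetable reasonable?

Yes, keep those dates. An early deadline matters when a local injection of AAV-hSyn-D3cpv drives very high expression in nearby interneurons, which can deteriorate within one to two weeks. Your indicator comes from an established transgenic line and your surgery delivers no virus, so the operation starts no such countdown. There is no reason to compress training or add mannitol. Let the window settle, habituate the mice to the treadmill, and record as planned. Match cells between sessions with a reference stack, then compare their speed tuning in the usual way.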